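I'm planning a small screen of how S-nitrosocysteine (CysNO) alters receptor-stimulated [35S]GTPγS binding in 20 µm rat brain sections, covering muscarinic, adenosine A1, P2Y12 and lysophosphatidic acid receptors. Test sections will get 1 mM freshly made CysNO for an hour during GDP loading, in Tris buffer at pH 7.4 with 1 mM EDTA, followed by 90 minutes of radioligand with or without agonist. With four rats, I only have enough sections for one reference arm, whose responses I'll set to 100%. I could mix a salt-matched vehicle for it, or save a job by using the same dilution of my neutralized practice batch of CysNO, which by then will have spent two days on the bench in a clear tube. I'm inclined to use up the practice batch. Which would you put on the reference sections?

Spent donor is attractive because it could control for breakdown products, leaving the labile nitrosothiol as the only difference. But this is my only reference, and anything it does to the sections will be built into every percentage I report.

Would active CysNO remain? It is unstable at neutral pH, especially with light and trace metals, so after two days in a clear tube I would expect little. The EDTA in the assay buffer would slow decay only after dilution, unless the stock also contains it. Residual donor is therefore a minor worry. Acidity is no objection either, since the batch is neutralized and will be diluted into buffer.

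What it turns into matters more. I would expect mainly cystine, nitrite and some nitrate, with complete conversion of 1 mM CysNO giving up to 0.5 mM cystine, less whatever precipitates. Nitrite is a poor nitrosating agent at pH 7.4, but cystine can exchange with protein thiols, and an hour gives it time. P2Y12 has extracellular cysteines sensitive to thiol reagents, and G proteins have reactive cysteines too. The old batch could therefore shift basal or stimulated binding, perhaps differently for each receptor. I do not know that it would, but with one reference I could never tell. An effect shared with fresh CysNO would vanish, while one peculiar to the old mixture would appear as an opposite effect of treatment.

Vehicle will not separate CysNO from its products, but the screen first needs to establish whether treatment changes the responses at all, and mixing it takes minutes. I am confident it is the better choice, so I will put salt-matched vehicle on the reference sections, in the same Tris and EDTA buffer at the same pH.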